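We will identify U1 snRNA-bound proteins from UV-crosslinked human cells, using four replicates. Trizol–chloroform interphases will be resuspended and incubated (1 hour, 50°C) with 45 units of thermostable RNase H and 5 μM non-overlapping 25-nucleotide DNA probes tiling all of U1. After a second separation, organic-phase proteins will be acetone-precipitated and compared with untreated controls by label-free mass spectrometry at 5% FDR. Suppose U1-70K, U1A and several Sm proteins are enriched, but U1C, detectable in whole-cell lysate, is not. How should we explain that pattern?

Let's follow what a protein must do to score. It has to be covalently crosslinked to RNA to stay at the interphase, and then move to the organic phase when we digest U1. UV crosslinking needs direct contact, mostly with bases, so belonging to the particle isn't enough.

U1-70K and U1A grip stem-loops I and II, and the Sm ring contacts the bases of the Sm site. U1C is held mainly by U1-70K and the Sm core. Its RNA contacts are largely with the backbone of the duplex between U1 and the 5′ splice site, which should crosslink poorly. Trizol strips away its protein contacts, and any U1C crosslinked to pre-mRNA stays at the interphase.

Now, what else differs from our controls? If untreated means unincubated, an hour at 50°C could release proteins through background RNA breakage, and that wouldn't cancel. But we would then expect a broad range of abundant RNA-binding proteins. It could add background hits, but it hardly explains recovering precisely the direct U1 binders.

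Could we simply be missing U1C? It is small and gives few peptides, but we see it in lysate and recover the similarly small Sm proteins, so poor detection is a secondary explanation at most.

We should therefore read the pattern as the expected selectivity for direct, crosslinkable U1 contacts. U1C joins the particle mainly through other proteins and yields too little crosslinked material to be enriched. Its absence implies neither a failed digestion nor that these cells' U1 snRNP lacks it.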